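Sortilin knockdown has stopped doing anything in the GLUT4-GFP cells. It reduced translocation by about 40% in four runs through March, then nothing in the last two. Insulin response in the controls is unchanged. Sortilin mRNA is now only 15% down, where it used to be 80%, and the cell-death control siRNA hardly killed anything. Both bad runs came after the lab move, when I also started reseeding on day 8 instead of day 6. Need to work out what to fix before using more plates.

The siRNA isn't getting in, since both the knockdown and the death control failed. My first suspect is reseeding on day 8, as older adipocytes can be harder to transfect. Next is transfection reagent that froze or warmed during the move, then degraded siRNA.

I'll split one batch of cells and compare day 6 with day 8, each with old and fresh reagent, using just the death control and non-targeting siRNA in a few wells. If only day 6 works, I'll go back to it. If only fresh reagent works, I'll bin the old stock. If nothing works, I'll try fresh siRNA, then an earlier-passage vial.

I'll log both runs as failed transfections and hold off on full plates until sortilin mRNA is about 80% down again.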